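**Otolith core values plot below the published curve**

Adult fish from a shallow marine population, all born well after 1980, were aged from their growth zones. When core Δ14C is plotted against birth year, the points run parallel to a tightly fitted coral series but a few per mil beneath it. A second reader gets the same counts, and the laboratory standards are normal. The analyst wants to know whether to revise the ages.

The curve comes from coral, and nobody has checked its level against local fish. Corals can read high, even beside rivers, leaving correctly aged cores below the line. Forcing a match would then make the fish too young by roughly the offset divided by the annual decline.

Before revising anything, measure Δ14C in the edges of archived local adult otoliths with known capture dates. Regress those values on their formation midpoints and compare that line with the coral over shared years. Keep the counts if the cores fit the otolith line best without an age shift.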